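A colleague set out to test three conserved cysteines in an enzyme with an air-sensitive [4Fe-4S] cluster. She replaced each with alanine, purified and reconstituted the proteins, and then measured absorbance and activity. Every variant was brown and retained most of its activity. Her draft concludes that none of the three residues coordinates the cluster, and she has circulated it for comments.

The conclusion is premature. Reconstitution can probably refill a site lacking one ligand, giving nearly normal absorbance and perhaps two-thirds of normal activity. She should scan freshly purified proteins after matched air exposure, divide each A410/A280 by the wild-type ratio, and repeat after reconstitution and desalting. A deficit that disappears indicates a masked defect. She should also test all doubles and the triple, checking folding and using the triple as the candidate negative control. How common this tolerance is remains uncertain, but progressive loss would support these cysteines as ligands.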